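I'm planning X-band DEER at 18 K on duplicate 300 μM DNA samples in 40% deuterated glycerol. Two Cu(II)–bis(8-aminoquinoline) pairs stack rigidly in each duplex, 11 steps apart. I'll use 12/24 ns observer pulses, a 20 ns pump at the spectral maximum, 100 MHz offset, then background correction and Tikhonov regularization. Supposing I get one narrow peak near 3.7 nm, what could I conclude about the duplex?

I first compare the distance with the geometry. Eleven steps at 0.34 nm give 3.74 nm, corresponding to a perpendicular dipolar frequency near 1 MHz. A trace of roughly 3 μs would cover three periods, which is realistic in a deuterated glass at 18 K.

My main worry is orientation selection. The pulses excite roughly 50 MHz of a copper spectrum around 2 GHz wide, and rigid labels won't average that away. But which orientations do I select? Stacked, roughly planar complexes have their unique g axes near the helix axis, and so near the copper–copper vector. Pumping at the maximum and observing only 100 MHz away, about 3.5 mT, mainly samples the perpendicular region. That favours the perpendicular dipolar frequency, which is also the dominant feature from which the standard analysis obtains the distance. Missing parallel orientations can alter the width or add small artefacts, but should barely move the main peak. For 3.7 nm to be a misread parallel frequency, the true separation would have to be about 4.7 nm, implausible for eleven stacked steps. Using the free-electron g value instead of roughly 2.05 shifts the distance by only about 2%.

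I also check whether neighbouring duplexes could compete. At 300 μM their typical spacing is roughly 18 nm. With 600 μM copper and only several percent of spins pumped, I estimate a background decay time of tens of microseconds, against a 1 μs oscillation, so the two should separate easily.

I would conclude that the coppers sit at a well-defined separation of about 3.7 nm, averaging 0.34 nm per step, as expected for a stacked, B-like duplex with both metal pairs in the helix. The narrow peak supports a single dominant, fairly rigid arrangement between the labels in the frozen sample. I would collect traces at additional fields before turning its exact width into a stiffness, but the distance reading stands.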